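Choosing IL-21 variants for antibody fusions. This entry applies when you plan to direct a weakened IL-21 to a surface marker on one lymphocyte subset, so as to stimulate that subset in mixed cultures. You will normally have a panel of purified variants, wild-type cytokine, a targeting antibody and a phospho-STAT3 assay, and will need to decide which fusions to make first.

The usual shortcut is to choose by reduced potency or single-chain affinity, but neither shows that targeting will restore activity. With IL-12 on PD-1-positive reporters, anti-PD-1 strongly rescues a p40 mutant that binds cells poorly. It does essentially nothing for a weakened p35 mutant that binds cells well despite poor binding to isolated IL-12Rβ2. Whether this carries over to IL-21 or other anchors isn't established, so use it to set priorities without excluding variants.

1. Compare each variant's binding with wild type by flow cytometry on intact cells carrying the complete receptor. Omit the targeting antibody, because its binding masks the cytokine's.

2. Check for phospho-STAT3 at high doses, because anchoring cannot help a variant incapable of signaling.

3. Try poor binders that still signal first, since they resemble the rescued IL-12 design.

4. Titrate each targeted fusion beside a matched irrelevant-antibody fusion on responsive, marker-positive cells. Reach doses that signal, so that there are curves to compare.

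5. Read overlapping curves as no rescue on those cells, and adopt a variant when targeting clearly increases its potency.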